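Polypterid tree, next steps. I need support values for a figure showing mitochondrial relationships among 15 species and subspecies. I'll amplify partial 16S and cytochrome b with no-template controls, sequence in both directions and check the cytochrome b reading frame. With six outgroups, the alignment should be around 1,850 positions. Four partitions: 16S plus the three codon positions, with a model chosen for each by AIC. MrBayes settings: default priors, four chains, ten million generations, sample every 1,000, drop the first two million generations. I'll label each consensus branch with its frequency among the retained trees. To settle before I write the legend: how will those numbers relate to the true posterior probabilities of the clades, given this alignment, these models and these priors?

A clade's frequency among the retained trees estimates its posterior probability, provided the chain has explored the plausible trees in proportion to their probability. Eight million retained generations give about 8,000 trees per run, all from the cold chain.

Could the chain settle on one island of trees and only look converged? That would require competing topologies separated by valleys too deep for the three heated chains to cross. With just 21 taxa, about 1,850 positions from one linked genome and four conventional partitions, this is a small problem, and ten million generations is generous. Uncertainty among close subspecies should mostly involve local rearrangements, which the sampler makes easily. MrBayes also performs two independent runs by default, so the usual output will give their agreement for the methods section. I expect an average standard deviation of split frequencies below 0.01.

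What remains is Monte Carlo error. If autocorrelation leaves roughly 1,000 effectively independent trees, the standard error is about 0.007 for a clade at 0.95 and 0.016 for one at 0.50.

The branch labels should therefore closely match the true posterior probabilities under this alignment, these models and these priors, within roughly 0.01–0.03 and closer for strongly supported clades. The legend will read: “Numbers on branches are Bayesian posterior probabilities, estimated from trees sampled after a 20% burn-in.”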